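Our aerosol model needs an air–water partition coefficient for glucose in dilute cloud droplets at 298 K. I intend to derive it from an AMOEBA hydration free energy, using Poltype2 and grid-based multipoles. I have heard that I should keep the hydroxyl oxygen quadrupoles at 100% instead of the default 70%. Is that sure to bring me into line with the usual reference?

Yes. For glucose parameterized this way, full quadrupoles bring hydration to about 1 kcal/mol from −25.5, whereas the default falls roughly 4–5 short.

That matters because K = c(water)/c(air) = exp(−ΔGhyd/RT), with equal-concentration standard states. Every 1.36 kcal/mol changes K tenfold, so the default puts it at least about a thousand times below the reference value.

Matching the reference does not guarantee the true coefficient. Another route to the reference gives about −18 kcal/mol, which would make scaling the better choice.

Verify what your file contains, then run β-glucose twice, changing only that factor. Look for about −20.5 at 70% and −26 at 100%. Should 70% already yield around −25, or 100% overshoot by several kcal/mol, stick with the default. For drying droplets above 0.5 mol/kg, validate diffusion against experiment, since full quadrupoles worsen it at high concentration.

With the expected pair in hand, calculate your cloud-droplet coefficient at 100%, and use −18 for a sensitivity run of the aerosol model.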